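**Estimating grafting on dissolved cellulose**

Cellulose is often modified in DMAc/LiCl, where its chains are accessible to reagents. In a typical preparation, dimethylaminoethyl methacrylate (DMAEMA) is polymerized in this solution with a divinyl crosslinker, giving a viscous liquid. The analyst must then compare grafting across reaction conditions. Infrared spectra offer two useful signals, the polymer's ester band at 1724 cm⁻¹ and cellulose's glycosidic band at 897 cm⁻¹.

The order of operations largely determines the answer. A flowing mixture can carry abundant crosslinked polymer as particles some 30 µm in diameter. Immediate precipitation embeds this unextractable microgel in cellulose and may overstate grafting by an order of magnitude.

The particles are therefore removed while the cellulose remains dissolved. One volume of mixture is combined with four of water-free DMAc/LiCl and centrifuged at about 1,450 × g for 10 minutes. The supernatant is filtered through 10–16 µm sintered glass, and only then precipitated in water. After five days of soaking, with water changes on alternate days, the solid is vacuum-dried. Its relative grafting index is R = I(1724)/I(897).

The washed, dried pellet is weighed separately. A cellulose band in its spectrum warns that the soluble fraction may be unrepresentative. An unseparated portion is also measured, since no universal correction factor exists.

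The procedure requires dissolved cellulose and a mixture that has not set. Fine gel and entangled chains may escape it, so R is not proof of covalent attachment.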